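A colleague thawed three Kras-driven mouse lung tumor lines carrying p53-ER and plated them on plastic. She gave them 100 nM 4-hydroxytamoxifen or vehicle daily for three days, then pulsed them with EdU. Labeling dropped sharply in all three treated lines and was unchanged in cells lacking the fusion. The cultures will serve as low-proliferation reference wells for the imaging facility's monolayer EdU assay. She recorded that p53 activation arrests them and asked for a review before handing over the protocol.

Plastic becomes a concern when an experiment is meant to reveal whether p53 would kill cells in a tumor. Lung lines like these can arrest without dying as monolayers, although apoptosis accompanies arrest in Matrigel and in mice. That pattern isn't seen by every lab, so anyone asking about killing should check it by measuring death in 3D and 2D together.

Her cultures, however, are reference wells for a monolayer proliferation assay. She needs only to know that DNA synthesis falls on plastic, and she has measured that under the conditions in which the cells will be used. Monolayers are adequate for detecting arrest, and gels would not change her decision.

The ordinary analysis is the right one. She should divide EdU-positive nuclei by total nuclei in each well and compare treatment with vehicle for each line. The unchanged labeling in cells without the fusion argues against an effect of the drug itself, and agreement among three lines argues against a quirk of one. Her conclusion stands, and the protocol can go to the facility.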